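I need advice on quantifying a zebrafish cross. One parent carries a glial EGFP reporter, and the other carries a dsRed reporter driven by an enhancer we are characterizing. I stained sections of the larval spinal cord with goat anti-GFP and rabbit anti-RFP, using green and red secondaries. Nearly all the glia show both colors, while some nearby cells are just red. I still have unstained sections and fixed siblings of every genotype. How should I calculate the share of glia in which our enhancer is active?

Normally you would divide double-positive cells by green cells, but that assumes red staining always means dsRed. Some rabbit antibodies against RFP also detect EGFP, which could turn all your glia red even if the enhancer were silent in them. The neighboring red-only cells would look the same either way.

1. Start with the siblings carrying only EGFP, since they provide the decisive test. Process them and the dsRed-only siblings with your full antibody mixture and original imaging settings.
2. Measure red intensity in both faint and bright EGFP-only glia. If they remain at background, your planned calculation is sound.
3. If they turn red, repeat without anti-RFP. Loss of signal points to that primary, whereas remaining signal suggests secondary binding, spectral leakage or autofluorescence.
4. If the primary is responsible, switch antibodies and rerun both controls. You could also examine native dsRed in your spare sections without anti-RFP, although weak expression may escape detection.
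5. Recount with a cutoff that rejects EGFP-only glia and retains dsRed-only cells.

Until then, hold off on calling the enhancer active in glia.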